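Substances that arrive alongside a target can prevent its detection, so a step intended to increase signal may reduce it.

Marine chemists meet this when they combine two seawater extracts to get more surfactant. The mixture reunites negatively and positively charged kinds, and the former mask the latter in a dye assay, probably by pairing with them.

Immunologists meet it when they desalt peptides on C18 resin. Besides losing some peptides, this cleanup can pass polymers and detergents to the mass spectrometer, where they probably suppress the peptides that remain.

**Exercise**

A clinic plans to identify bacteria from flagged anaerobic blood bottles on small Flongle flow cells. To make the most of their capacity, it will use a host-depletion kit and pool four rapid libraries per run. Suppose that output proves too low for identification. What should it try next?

**Solution**

An enrichment step followed by pooling gives leftovers a route to the detector, where they can suppress everything present. Depletion corresponds to desalting, and the library pool to the combined extracts. On MinION flow cells, depleted DNA can kill pores, probably through carryover. The same is plausible on Flongles, so blaming human DNA and depleting harder could waste more runs.

Separating samples, as the chemists do, would protect clean libraries but would not mend impure ones. The clinic should omit depletion, which offers only about 1.6-fold on these mostly microbial cultures. It should extract 1–1.5 mL of untreated broth with an inhibitor-removal kit, clean with 1.8× AMPure XP beads when A260/230 is below 2.2, and set human reads aside computationally. If depletion was responsible, split samples on separate flow cells should show better pore survival without it.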